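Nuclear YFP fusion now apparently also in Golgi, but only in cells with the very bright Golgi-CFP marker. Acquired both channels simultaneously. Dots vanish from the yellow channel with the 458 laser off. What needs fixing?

Your acquisition settings need fixing, because this is almost certainly CFP bleeding into the yellow channel. CFP has a long emission tail, so very bright Golgi show up in the YFP detector whenever the 458 laser is on. Real Golgi YFP would still be visible with 514 alone.

- Switch to sequential scanning. Excite CFP at 458 nm and collect about 465 to 500 nm, then excite YFP at 514 nm and collect about 525 to 570 nm. Check that 458 is actually off during the YFP track.
- Switch tracks between lines for live cells, since Golgi can move between frames.
- Choose cells with moderate marker expression, or use less marker construct, and keep both channels below saturation.

To confirm, image cells expressing only Golgi-CFP at similar brightness. They should show yellow dots with your old settings and none with the new ones. A YFP-only sample checks for crosstalk in the other direction.

If you must acquire simultaneously, use linear unmixing with those single-label samples as references. Narrowing the yellow window won't fully solve it, because the spectra overlap.

Reacquire any images you plan to use for localisation or intensity measurements, and save the sequential setup as a preset, since reusing settings from an old image will bring the dots back.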